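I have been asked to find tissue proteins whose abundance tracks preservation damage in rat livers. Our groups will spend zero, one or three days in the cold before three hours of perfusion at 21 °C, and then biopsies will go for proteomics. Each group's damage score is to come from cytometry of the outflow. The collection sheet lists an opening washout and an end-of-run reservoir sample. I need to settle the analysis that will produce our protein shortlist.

My shortlist depends on ordering the groups correctly. Badly injured livers release intact hepatocytes late, so their washout share can fall severalfold below that of moderately injured livers. With that score, I would select proteins that peak at moderate damage.

I will instead use the mixed reservoir after all three hours, before flushing, and calculate 100 × hepatocytes / all nucleated cells. Support for this score is thin, so I will check that it rises with aspartate aminotransferase and falls with bile output before relating any proteins to it.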